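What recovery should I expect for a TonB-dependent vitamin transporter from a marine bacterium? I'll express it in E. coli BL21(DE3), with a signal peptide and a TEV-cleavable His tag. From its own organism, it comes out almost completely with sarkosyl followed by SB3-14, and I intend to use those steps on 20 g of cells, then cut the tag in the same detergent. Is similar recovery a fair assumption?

Many people would worry about clipping by the outer membrane protease OmpT, but BL21 lacks it.

The weaker assumption is that a sequence of treatments will behave the same once the protein sits in another organism's membrane. A step intended only to remove contaminants can also affect whether the target dissolves later, and it may do so in one host and not another. For you, that step is the sarkosyl wash. If it interferes, recovery will fall short of the native figure, and the heavy band left in the pellet will tempt you to call the transporter misfolded.

There's no honest way to give a number. With a porin expressed in E. coli, sarkosyl can prevent extraction by a detergent that works on untreated total membranes, even though a two-step method succeeds in the native host. The evidence is one protein, the cause is unknown, and your transporter is a different kind of barrel, so treat this as something to check.

Take small portions of total membranes, pretreat half, and extract with either 1% SB3-14 or 5% Elugent. After an hour at 100,000 × g, blot equivalent amounts of each pellet and supernatant, plus the wash. That should show what recovery to expect. If skipping sarkosyl helps, extract directly and let chromatography clear the inner membrane proteins. Try a small digest in each detergent too, because TEV protease can be inactive in SB3-14 and still work in Elugent.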